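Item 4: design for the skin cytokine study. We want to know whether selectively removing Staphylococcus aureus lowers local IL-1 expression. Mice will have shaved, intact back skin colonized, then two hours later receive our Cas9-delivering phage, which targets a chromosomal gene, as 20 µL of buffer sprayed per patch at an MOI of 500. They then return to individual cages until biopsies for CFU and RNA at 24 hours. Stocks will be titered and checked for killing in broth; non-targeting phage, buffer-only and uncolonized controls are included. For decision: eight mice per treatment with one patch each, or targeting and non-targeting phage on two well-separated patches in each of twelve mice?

Two patches per mouse would remove much of the variation between animals, while single patches would prevent grooming from carrying phage and bacteria between treatments. Either design, however, tests the IL-1 question only if the phage actually removes S. aureus from the skin, and the only planned advance evidence is killing in broth.

Broth gives phage water to diffuse through and hosts that are actively making protein. An MOI predicts infection there because particles and cells mix freely. On intact, shaved skin, 20 µL of sprayed buffer will probably dry within minutes, and the bacteria will already have spent two hours on a dry, nutrient-poor surface. Cas9 killing requires the phage to reach a cell and inject its DNA, and then requires that cell to express the nuclease and guide. Drying threatens both delivery and expression. An MOI of 500 may improve early contact, but it cannot make an inactive cell produce Cas9.

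The non-targeting phage accounts for inflammation caused by the preparation, and the buffer and uncolonized groups establish the baselines. The 24-hour CFU counts would expose failed killing, but only after the whole cohort had been spent on cytokine measurements that could not answer the question. I can't be certain the spray will fail, but that risk matters more than the difference in power between the layouts.

I would first run a small CFU-only pilot on colonized skin with the planned timing, comparing targeting and non-targeting phage both as the spray and in a hydrogel that keeps the patch moist. Free phage should be removed or inactivated during recovery so that killing on the plate isn't mistaken for clearance. If the spray gives a substantial reduction, say a hundredfold, keep it. If only the gel does, use gel in every group, since hydration can itself alter IL-1. If neither does, hold the study and work on delivery.

Once killing on skin is established, use eight mice per treatment with one patch each, because individual cages won't stop a mouse from grooming phage onto its own control patch.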